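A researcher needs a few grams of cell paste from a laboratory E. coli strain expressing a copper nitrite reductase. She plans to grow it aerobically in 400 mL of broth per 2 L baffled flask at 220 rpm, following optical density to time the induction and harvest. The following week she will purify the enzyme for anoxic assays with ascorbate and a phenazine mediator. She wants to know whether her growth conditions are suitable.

Optical density readings come from light scattered by cells, and they rise as the culture turns nutrients and oxygen into biomass.

**1. In what circumstances does shaking spoil work on nitrite reduction?**

It lowers the activity of "Ca. Kuenenia stuttgartiensis" preparations in sealed, anoxic assays containing ascorbate and a phenazine mediator. Those reactions should stand still beneath a large headspace. Other enzymes may or may not respond alike, so their assays are shaken only when a matched comparison shows a clear gain.

**2. Which fact settles the matter for these flasks?**

They hold an aerobic culture, and no nitrite reduction rate is being measured in them. Shaking delivers the oxygen that the cells need. Left still, the broth would soon become oxygen-limited and yield less paste.

**3. What should she do?**

The choice of assay conditions can wait until she has purified protein to test. For now, she should use vented closures, grow the cells at 220 rpm, and induce and harvest as planned.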